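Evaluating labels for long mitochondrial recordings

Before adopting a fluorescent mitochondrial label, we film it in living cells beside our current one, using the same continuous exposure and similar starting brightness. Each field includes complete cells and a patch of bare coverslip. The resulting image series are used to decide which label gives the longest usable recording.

1. Outline each cell and a bare region to obtain mean intensities C and B. Do not judge by C alone. Under illumination, some labels migrate to the endoplasmic reticulum and remain fluorescent, making a poor label look durable.
2. Build a new mitochondrial mask for each image, applying one automatic threshold rule to a lightly smoothed copy. This matters most, since the organelles shift and dim throughout.
3. Verify that masks retain faint mitochondria and omit reticulum. Otherwise, segment an independent mitochondrial marker or end the analysis there.
4. Read the masked mean M from unsmoothed, unrescaled data. Display M − B and C − B together as percentages of their initial values. If the cell curve stays higher or rises early, suspect migration.
5. Compare labels by when the mitochondrial curve has lost a fifth and by its final level, because these describe usable signal.
6. Measure cytoplasm O outside a slightly enlarged mask and follow (O − B)/(M − B) to expose misplaced label. Neither this ratio nor the masking is standardized, so test neighboring thresholds.
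7. Note when mitochondria become a quarter wider, since a bright label can still be phototoxic.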